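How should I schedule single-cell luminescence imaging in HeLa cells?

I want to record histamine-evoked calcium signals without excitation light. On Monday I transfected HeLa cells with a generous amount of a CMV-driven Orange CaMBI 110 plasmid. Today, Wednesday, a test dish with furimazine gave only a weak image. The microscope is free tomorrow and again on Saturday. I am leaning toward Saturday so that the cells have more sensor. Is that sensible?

Best answer: Look at the fluorescence at high magnification today, before giving up tomorrow's slot. Overexpressed Orange CaMBI 110 gathers into puncta. Those cells still fluoresce, but they give little bioluminescence and do not respond to stimulation, so your weak image could mean too much sensor.

If the cells are faint and evenly filled, another day may help. If they are speckled, transfect a fresh culture and image it earlier, or try less DNA. Count speckled cells daily, and record as soon as fluorescence is diffuse and a spare dish gives measurable luminescence that rises with histamine. For a backup, transfect another batch a day later.

The window can close quickly. Neurons given a high AAV dose can be usable on day 4 and extensively aggregated on day 5. That timing has thin support and does not set the day for transfected HeLa cells, so follow your own counts.

To collect more light, use a high-aperture objective, remove the emission filter and bin 2×2. Exclude punctate cells before viewing any traces, and report their fraction.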